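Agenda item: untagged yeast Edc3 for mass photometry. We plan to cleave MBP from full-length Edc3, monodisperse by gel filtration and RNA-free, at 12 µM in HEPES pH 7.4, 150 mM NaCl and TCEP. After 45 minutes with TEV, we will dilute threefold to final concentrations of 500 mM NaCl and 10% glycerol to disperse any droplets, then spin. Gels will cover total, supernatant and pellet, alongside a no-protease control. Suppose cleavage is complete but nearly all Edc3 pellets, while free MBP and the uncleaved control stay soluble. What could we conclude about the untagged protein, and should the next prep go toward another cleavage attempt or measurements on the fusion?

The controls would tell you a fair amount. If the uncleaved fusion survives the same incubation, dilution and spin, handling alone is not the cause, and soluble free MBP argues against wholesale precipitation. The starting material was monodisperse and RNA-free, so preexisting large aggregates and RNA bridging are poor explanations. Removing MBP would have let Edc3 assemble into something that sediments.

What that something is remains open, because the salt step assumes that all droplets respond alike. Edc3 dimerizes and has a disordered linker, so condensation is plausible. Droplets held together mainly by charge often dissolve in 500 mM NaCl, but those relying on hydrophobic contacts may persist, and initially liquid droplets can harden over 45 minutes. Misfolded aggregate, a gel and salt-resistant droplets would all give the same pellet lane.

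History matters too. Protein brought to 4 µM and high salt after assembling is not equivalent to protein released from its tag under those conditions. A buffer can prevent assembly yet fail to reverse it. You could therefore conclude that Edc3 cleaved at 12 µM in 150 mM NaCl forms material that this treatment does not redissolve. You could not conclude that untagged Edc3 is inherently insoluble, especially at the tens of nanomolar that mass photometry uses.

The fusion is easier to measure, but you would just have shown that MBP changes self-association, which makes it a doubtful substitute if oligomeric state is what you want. The useful question is whether something other than salt would release the protein. If the contacts are not mainly electrostatic, adding salt earlier might fail too, and these gels cannot tell you which additive would work.

That part comes from a small amount of experimental work. Edc3 can condense below 1 µM, and its condensates can resist both NaCl and glycerol yet dissolve in arginine, more readily after an hour than after a day. This evidence comes from imaging and does not guarantee good recovery of folded protein.

I would put the next prep toward another cleavage with an arginine screen, keeping most of the stock tagged. Cleave a small portion for 45 minutes and immediately give aliquots 0, 100, 250, 500 or 750 mM pH-adjusted arginine at equal protein concentration, treating these as trial values. Spin, compare supernatant with total, and use the lowest concentration that recovers nearly all the Edc3. Measure that material the same day, diluting just before acquisition and matching the residual arginine in the blank and calibrants.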